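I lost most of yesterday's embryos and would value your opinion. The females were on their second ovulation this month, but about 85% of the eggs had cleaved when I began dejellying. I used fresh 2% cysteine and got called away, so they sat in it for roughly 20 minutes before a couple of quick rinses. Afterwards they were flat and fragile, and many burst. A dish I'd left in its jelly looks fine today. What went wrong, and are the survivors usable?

The 20 minutes in cysteine is almost certainly what did it. Dejellying usually takes three to five minutes, and longer exposure weakens the vitelline envelope, so embryos slump and burst. Two quick rinses probably left some cysteine working, too. With 85% cleavage and a healthy dish still in jelly, the second ovulation isn't to blame, though those females are now due about three months' rest.

I wouldn't use the survivors for phenotyping or anything quantitative, because subtle damage could pass for an experimental effect. Any that are round and have gastrulated normally will do for practice or pilot work. Move them with a wide-bore pipette into agarose-coated dishes of 0.1× MMR with 50 µg/ml gentamicin, keep them at 16 to 18°C and remove dead ones promptly. The untreated dish is your best material, and you can still dejelly it briefly if today's stage suits you.

Next time, use fresh 2% cysteine at pH 7.8 to 8.0, swirl gently and stop as soon as the embryos pack closely together. Follow immediately with at least five generous washes in 0.1× MMR, keeping them submerged throughout. Have the wash poured and a timer ready before you start, and if you're called away, rinse first, as you can always finish dejellying later. Holding some back in jelly is a habit worth keeping.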